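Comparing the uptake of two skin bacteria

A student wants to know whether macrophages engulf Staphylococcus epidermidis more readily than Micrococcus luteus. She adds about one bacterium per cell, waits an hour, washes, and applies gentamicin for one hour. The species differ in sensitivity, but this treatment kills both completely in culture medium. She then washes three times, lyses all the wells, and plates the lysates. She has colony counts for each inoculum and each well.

Calculate uptake in the ordinary way and compare the species directly. Using colony-forming units (CFU) corrected for dilution and plated volume:

Percentage uptake = 100 × lysate CFU per well / inoculum CFU per well.

Work this out for each independent experiment, and report the difference between species with its uncertainty.

Unequal drug sensitivity becomes a concern when an aminoglycoside stays on macrophages for hours after the extracellular bacteria have been killed. The cells take it in by pinocytosis, and even a low maintenance dose can then reduce intracellular counts, making the more sensitive organism look like a poorer survivor. Such time courses call for thorough washing, antibiotic-free incubation, and supernatant plating to detect regrowth.

Here, however, every well was lysed straight after a one-hour kill. There was no maintenance period, so the prolonged exposure responsible for that bias never occurred. The dose clears both species from the medium, and the washes remove it before lysis. The student needs no extra wells or correction. Her counts give the usual measure of viable bacteria taken up.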